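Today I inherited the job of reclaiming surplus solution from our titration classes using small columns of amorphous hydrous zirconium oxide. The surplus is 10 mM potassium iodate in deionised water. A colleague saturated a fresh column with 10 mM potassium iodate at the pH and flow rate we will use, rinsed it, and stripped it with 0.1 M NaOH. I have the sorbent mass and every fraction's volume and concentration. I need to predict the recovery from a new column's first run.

The surplus has the same composition as the test solution, with concentrated iodate and no sulfate. That matters because the portion that resists alkali depends on how the column was loaded. If I were predicting for a more dilute, sulfate-bearing water, this test would probably overstate both capacity and residue. Here the concentration, pH and flow all match, and both columns start fresh. I can use my colleague's result directly.

First, I will check that the last loading fractions settled at the feed concentration. I will then calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ is 10 mmol/L, C is each fraction's concentration, ΔV is its volume in litres and m is the sorbent mass in grams. Something near 1 mmol/g would be reasonable.

Next, I will make sure that iodate had fallen to a negligible level by the end of the strip. Multiplying concentration by volume for each alkaline fraction and adding the products gives the amount released, n. Recovery is n/(mq), and a similar new column of mass M, loaded to saturation, should return about Mn/m millimoles.

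For this kind of loading, I expect roughly 80 to 90% back. The remainder is a loss we should really see with our surplus, so it belongs in the forecast. If the used packing is still available, an iodine measurement on it will confirm that the missing material stayed on the solid.

Should we decide to reuse the columns, I will rinse them and pass 0.1 M HCl until the outlet pH matches the inlet, then measure several further cycles and list them separately. For today's question, the existing fractions are enough. I will calculate the ratio and report it as the expected first-run recovery for our surplus solution.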